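A hasty reader sees the energy sensor AMPK activated in flies expressing a gene-silencing RNA hairpin, and credits the silenced gene. Yet a hairpin with no target can activate it too, possibly by engaging the silencing machinery. Control flies that express no hairpin cannot expose this.

Similarly, a test-tube reaction using the truncated enzyme HUWE1 can require an E2, a protein that normally carries the tag ubiquitin, even when that E2 cannot carry it. How it helps is unknown. In each case, the control removes an entire object in order to test just one of its properties.

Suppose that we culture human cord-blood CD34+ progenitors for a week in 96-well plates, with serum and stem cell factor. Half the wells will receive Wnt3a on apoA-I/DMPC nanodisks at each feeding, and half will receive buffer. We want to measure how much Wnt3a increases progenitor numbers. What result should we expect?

Match the parts before predicting.

| Case | Property tested | What accompanies it | Informative control |
|---|---|---|---|
| Flies | Silencing one gene | An expressed hairpin | Targetless hairpin |
| Enzyme | Carrying ubiquitin | The E2 protein | Inactive E2 |
| Cord blood | Wnt3a activity | Lipid and apoA-I | Empty disks |

The planned comparison adds together the effects of cargo and carrier. Suspect that it will overstate Wnt3a's contribution, although the direction comes from mouse cells and could differ in human ones.

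In sorted mouse LSK progenitors, empty disks can raise both total and absolute LSK counts, by an unknown mechanism and without detectable β-catenin stabilization. HDL's suppression of progenitors in animals or under LDL stimulation does not predict this. To settle the human case, titrate empty disks over the full week, including a dose matched to the loaded disks in lipid, apoA-I and feeding. Record total and absolute CD34+ counts. For each donor, divide empty by buffer for the carrier's effect, and loaded by empty for Wnt3a's.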